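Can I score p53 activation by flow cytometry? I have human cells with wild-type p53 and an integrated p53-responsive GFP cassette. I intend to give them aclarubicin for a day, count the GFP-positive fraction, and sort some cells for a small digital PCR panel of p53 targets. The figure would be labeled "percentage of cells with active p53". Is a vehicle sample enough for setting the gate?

That label could count cells as having active p53 when their GFP owes nothing to it. Aclarubicin evicts histones and activates an integrated p53 reporter even in cells lacking functional p53. A vehicle gate cannot tell those signals apart. Nor can digital PCR on its own: CBL0137, another nucleosome-destabilizing drug, induces p53 targets largely without p53, and aclarubicin might as well.

Not every lab gets the same outcome, so see what your cells do. Derive a p53-deficient population from the reporter line, using pooled, verified knockout clones or dominant-negative p53. Give both populations vehicle, a tight aclarubicin series and etoposide for 24 hours. Measure GFP and your transcript panel in unsorted samples, with reporter-free cells to establish autofluorescence. Record the absolute gain in fluorescence as well as the fold change, because the deficient cells can start far dimmer.

Check that etoposide works only in the wild-type population. If aclarubicin still brightens the deficient cells, label the axis "GFP-positive cells" and report a p53-independent component.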